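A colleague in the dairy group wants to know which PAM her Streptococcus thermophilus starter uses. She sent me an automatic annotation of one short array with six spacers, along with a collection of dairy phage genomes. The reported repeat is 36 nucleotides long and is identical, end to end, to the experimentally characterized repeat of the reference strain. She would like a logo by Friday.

With so few repeat copies, a finder can call the repeat too short and leave the remainder on every spacer, which inflates mismatches and displaces the flanks. That would require returning the shared block to the repeat. Here, though, the call already covers the whole characterized repeat, so there is no remainder. I will use the six spacers as supplied, oriented like the reference. I will search the phages, filter on full-length mismatches, and plot ten bases from each side of the nonredundant targets. Any motif backed by several spacers goes to her as a prediction to test.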